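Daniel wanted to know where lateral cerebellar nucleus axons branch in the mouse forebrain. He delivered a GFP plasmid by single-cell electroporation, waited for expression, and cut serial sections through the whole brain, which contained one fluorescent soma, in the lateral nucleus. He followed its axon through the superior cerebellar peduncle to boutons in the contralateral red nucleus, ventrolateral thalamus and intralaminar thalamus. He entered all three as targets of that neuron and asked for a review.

Daniel's reading is sound. The origin of labeling becomes doubtful when a volume of AAV1-Cre is injected into the cerebellar nuclei. Virus can then reach the parabrachial nucleus, probably by flowing along the peduncle, and infected neurons there label their own targets even though the injection looks contained. Such experiments require a parabrachial inspection before unexpected labeling is credited to the cerebellum.

Here, a plasmid was electroporated into one cell, and that cell is the only labeled soma in the brain. There was no virus to spread, and ordinary GFP does not pass across synapses. The fluorescence in the peduncle lies inside the very axon he is reconstructing. Although intralaminar thalamus also receives parabrachial input, no labeled parabrachial neuron exists to supply these boutons.

He should finish in the usual way by verifying branch continuity between sections, assigning the arbors to atlas regions, and reporting the three targets as belonging to this neuron. No leakage controls or additional exclusions are needed.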